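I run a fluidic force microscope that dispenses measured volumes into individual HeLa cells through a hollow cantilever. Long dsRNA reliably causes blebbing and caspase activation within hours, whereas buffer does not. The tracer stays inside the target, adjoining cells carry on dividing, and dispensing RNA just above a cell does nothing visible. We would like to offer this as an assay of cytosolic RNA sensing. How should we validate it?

Describe it for now as apoptosis following cytoplasmic delivery. Even a perfectly sealed cantilever cannot exclude sensing in the target's endosomes. Full, fast killing in HeLa needs TRIF and acidified endosomes alongside PKR. Your overhead dispensing control looks negative because cFLIP keeps caspase 8 in check until PKR cuts off its synthesis.

1. Put most effort into giving equal doses to parental, TRIF-deficient, PKR-deficient and doubly deficient cells. Record fates across hours 3 to 24, as a final snapshot may miss the partial rescue from losing TRIF.
2. Preincubate separate dishes for six hours with chloroquine (20 µM) or ammonium chloride (20 mM). Reduced death with G3BP1/TIAR granules intact supports an endosomal contribution.
3. Rebuild the response without the probe. Give PKR-null cells carrying gyrase B–PKR either 10 nM coumermycin, 5 µg/ml external poly I:C, or both. Expect roughly half, few and almost all to die, respectively.

If those predictions hold, offer the assay as a readout of two cooperating pathways. The RNA's route into endosomes is unresolved, and TLR3's role needs confirming with its own knockout.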